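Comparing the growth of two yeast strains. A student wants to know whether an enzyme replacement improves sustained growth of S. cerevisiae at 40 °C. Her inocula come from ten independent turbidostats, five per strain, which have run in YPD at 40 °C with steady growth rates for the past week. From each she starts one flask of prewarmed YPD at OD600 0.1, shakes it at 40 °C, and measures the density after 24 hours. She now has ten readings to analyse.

A single batch can mislead when cells have just left their normal growth temperature. A heat benefit may then remain hidden for a day or two, possibly because the cells retain enzymes and lipids made in cooler conditions. Such cultures need about seven daily passages in the heat before a verdict is reached.

These inocula, however, have already grown steadily at 40 °C for a week in the same medium. Anything made at a lower temperature has long since been diluted away, so the student can analyse the readings she has.

She should plot all ten values, calculate each strain's mean and sample standard deviation, and use a two-sided Welch's t-test. With means m1 and m2 and standard deviations s1 and s2, the statistic is t = (m1 − m2) / √(s1²/5 + s2²/5). Each flask counts as one replicate because it comes from its own lineage.

Her report should give the difference in means with its confidence interval. It should describe this as a difference in 24-hour density, a measure that combines lag, growth rate and yield.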